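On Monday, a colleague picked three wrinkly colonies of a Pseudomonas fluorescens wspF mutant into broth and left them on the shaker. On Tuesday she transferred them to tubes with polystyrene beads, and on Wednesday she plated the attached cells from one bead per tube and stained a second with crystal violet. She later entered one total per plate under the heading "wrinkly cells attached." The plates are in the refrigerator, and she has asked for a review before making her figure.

The heading claims more than she measured. Neither a wrinkly founder nor recovery from a bead ensures wrinkly descendants. On this schedule, around two to four colonies in ten could be smooth, probably through suppressor mutations that cut matrix costs. Support for that figure is slim, and her own plates are the better guide.

She should retrieve them and score the two forms separately. For each form, the count per bead is colonies × dilution factor × recovery volume / plated volume. Her figure should show the total, the wrinkly count, and the percentage smooth for each replicate. The stain reflects both forms together, and even the corrected count cannot show how a pure culture would perform.

Smooth colonies would be no reason to discard the run as contaminated. Restreaking will test whether the trait is inherited. If origin matters, sequencing helps, because suppressors keep the original wspF mutation while revertants and ancestral contaminants lack it.

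Tuesday's composition went unmeasured, so she should repeat the assay, plating each dispersed inoculum too, to learn when any smooth cells accumulated.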